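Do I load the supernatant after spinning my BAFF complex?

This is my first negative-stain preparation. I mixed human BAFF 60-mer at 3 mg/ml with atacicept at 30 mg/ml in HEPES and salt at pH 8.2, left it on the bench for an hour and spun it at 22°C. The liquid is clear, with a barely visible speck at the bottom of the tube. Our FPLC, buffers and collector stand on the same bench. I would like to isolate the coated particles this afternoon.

Yes, take the liquid without disturbing the speck and inject it.

The occasion to worry about a clearing spin with these two proteins is when the mixture has been chilled. Ice can send virtually all the complex into a heavy precipitate, which must then be saved and redissolved at room temperature. You incubated on the bench and centrifuged at 22°C, where the complex is soluble. A trace of sediment under those conditions is just the sort of debris the spin is meant to remove, and there is no reason to recover it.

Carry on with your FPLC where it stands. A 24 ml Superdex 200 Increase at 0.6 ml/min is suitable. Expect the complex early, followed by a large peak of surplus atacicept, and leave the fractions in their rack. Run a gel to see that the early material contains both proteins, then dilute to around 20 µg/ml for staining with 2% uranyl formate. As usual, make a ligand-only grid so that you can recognize the coat.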